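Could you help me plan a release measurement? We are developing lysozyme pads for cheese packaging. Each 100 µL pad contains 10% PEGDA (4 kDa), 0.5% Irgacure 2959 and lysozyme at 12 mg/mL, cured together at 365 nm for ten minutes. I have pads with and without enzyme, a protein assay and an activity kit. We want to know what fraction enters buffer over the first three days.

A hasty verdict would reject these pads because the protein was present during photocuring. That concern applies to cytokines at tens of micrograms per millilitre, where radicals probably damage or tether nearly the whole supply. Your actual payload is lysozyme at 12 mg/mL, so a comparable absolute loss would be negligible. Keep your formulation and run an ordinary release test.

Place replicate pads in 2 mL buffer each at the intended storage temperature. Collect and replace all the liquid at 1, 2, 4, 6, 24, 48 and 72 hours. Treat the enzyme-free pads identically and subtract their readings, since leached ingredients can interfere with protein assays. Use lysozyme for the standard curve.

Each pad starts with 1.2 mg. Multiply each concentration by its collected volume, add the masses and divide by 1.2 mg to obtain the cumulative fraction released. Count any initial rinse as well. Finally, compare activity per milligram with fresh enzyme, as you would for any enzyme product. Performance on cheese will need its own test.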